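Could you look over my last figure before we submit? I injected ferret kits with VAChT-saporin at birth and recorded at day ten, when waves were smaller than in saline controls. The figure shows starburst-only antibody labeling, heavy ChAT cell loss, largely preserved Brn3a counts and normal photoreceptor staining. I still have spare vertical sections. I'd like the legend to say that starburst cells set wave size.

Those are the customary controls, but all could look reassuring with most horizontal cells gone. Fixed-tissue labeling cannot tell you which living cells the conjugate kills. Put calretinin on your spare sections, match eccentricity, and examine their full depth. Count horizontal cells on their own, where the inner nuclear layer meets the outer plexiform layer. Compare their loss, 1 − (treated density / control density), with your ChAT loss, and confirm any drop using calbindin. Unless they prove largely preserved, write that the treatment shrank waves and the starburst contribution remains open.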